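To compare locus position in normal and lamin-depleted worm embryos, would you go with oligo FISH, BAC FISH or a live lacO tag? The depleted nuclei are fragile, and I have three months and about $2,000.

I'd go with oligo FISH. Short probes penetrate fixed nuclei well, and you can use your existing strains.

Design 500 to 1,000 oligos across 30 to 50 kb with PaintSHOP, adding a shared tail for a fluorescent readout. Allow roughly $1,000 for a small pool and readouts, subject to quotes, and order now.

Freeze-crack embryos on polylysine slides, give them two minutes in cold methanol, then fix in 4% formaldehyde for 10 minutes and permeabilise in 0.5% Triton. Start with five minutes at 80 °C in 50% formamide hybridisation buffer, then 37 °C overnight. Mount with spacers, and compare nuclear shape with unheated embryos in your pilot. Include both conditions, since fixation that suits normal nuclei might suppress signal in depleted ones, though oligos may escape this. If only depleted embryos are dim, try less formaldehyde in both.

The alternatives suit narrower cases:

- A lacO tag wins if the strain already exists or you need dynamics. Building one could consume your three months, and large arrays can themselves move to the periphery.
- Clone probes, usually fosmids in worms, are a cheap fallback if your lab already does nick translation.

Measure distance to the DAPI edge relative to nuclear radius, since lamin will be missing and nuclear pores cluster without it. Aim for 20 stage-matched embryos per condition across three experiments, confirming depletion each time.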